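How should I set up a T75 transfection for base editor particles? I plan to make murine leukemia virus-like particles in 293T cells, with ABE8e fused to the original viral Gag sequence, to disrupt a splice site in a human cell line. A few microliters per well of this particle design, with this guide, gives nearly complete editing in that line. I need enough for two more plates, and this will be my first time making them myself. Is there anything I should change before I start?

You can use the plasmids you have. Seed 5 × 10^6 producer cells in the T75 and transfect them with 400 ng VSV-G plasmid, 3,375 ng Gag-Pol helper, 1,125 ng Gag-ABE8e fusion and 4,400 ng guide plasmid. Harvest and concentrate as your lab normally does. Since batches vary, try a short dilution series before committing both plates.

There is a circumstance in which I would change the fusion first. In human producer cells, the native Gag coding sequence can restrict the supply of an attached editor, as it does with AncBE4max. The enzyme then looks weak partly because too little of it is delivered. Faced with poor editing, you would blot for editor and p30 capsid beside a working preparation, and try human-codon-optimizing the fusion's Gag if editor per p30 were low.

But a few microliters of your particles already edit nearly every allele, with the guide and cells you intend to use. Enough editor is plainly arriving, and a new construct has almost nothing to improve. Keep native Gag and make the batch.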